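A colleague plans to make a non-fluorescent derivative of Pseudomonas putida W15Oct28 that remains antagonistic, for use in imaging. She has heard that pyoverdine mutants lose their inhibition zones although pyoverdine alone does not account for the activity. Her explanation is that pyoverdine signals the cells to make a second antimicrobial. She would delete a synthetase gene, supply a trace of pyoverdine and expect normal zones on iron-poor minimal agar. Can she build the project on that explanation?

Apply purified pyoverdine alone and beside an existing biosynthetic mutant before committing to this design. A separate antimicrobial that depends on the pathway is the likely explanation, but signalling is only one possible link. The two products might share machinery, in which case supplying pyoverdine may restore nothing. The mutant might also be too starved of iron to make the antimicrobial. Suppression by added iron cannot settle this, because iron represses the pathway itself.

To obtain the material, she should pass filtered supernatant from an iron-poor casamino acid culture over methanol-activated, water-rinsed C18. A water wash, elution in 70% acetonitrile, solvent removal and an HPLC purity check complete the preparation.

The assay should retain the original agar and indicator and include solvent-only and iron-loaded spots. She should start at the wild-type level and then try her intended trace dose. A zone reproduced without cells and abolished by iron loading would indicate sequestration. Inhibition only beside the mutant would be encouraging, but could reflect restored growth or synergy as well as signalling, so she should follow the mutant's growth too.

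Next, she should compare pyoverdine with activity in regulatory mutants and across low-iron media, such as M9-glucose and casamino acids, using one agar for every extract. Inactive cultures rich in pyoverdine would reveal conditions where it is insufficient, without excluding a contribution.

Where pyoverdine alone fails to match the zone, she should fractionate wild-type and mutant supernatants in parallel. Extraction with 0.4 volumes of ethyl acetate followed by reversed-phase HPLC works, with a hold at 100% acetonitrile because activity may emerge only then. Every fraction and the aqueous phase need assaying, and recovery can be under a milligram per litre. Deleting other candidates, including lipopeptide synthesis, completes the work, with a smaller remaining zone suggesting several contributors.

She should leave the inhibitor unnamed and hold off on the imaging strain until a trace dose demonstrably restores antagonism.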